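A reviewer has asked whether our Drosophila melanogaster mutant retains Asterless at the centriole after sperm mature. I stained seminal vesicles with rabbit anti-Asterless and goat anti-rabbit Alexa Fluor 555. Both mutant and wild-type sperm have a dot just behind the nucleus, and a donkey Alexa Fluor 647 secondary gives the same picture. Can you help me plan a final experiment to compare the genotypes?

Hold off on measuring those dots, because both secondaries could be producing them. Roughly nine in ten goat or donkey IgG conjugates can be expected to label this location without a primary, whatever their dye. Agreement between yours therefore says little, and the background could conceal a real difference.

Repeat the experiment with a fluorescent alpaca nanobody (VHH) against rabbit IgG. A chicken IgY secondary is another option. Leave it on the fixed, blocked, primary-treated squashes overnight at 4 °C. Follow with three five-minute washes in PBS containing 0.1% Triton X-100 and three in plain PBS, then stain DNA and mount.

For each genotype, process one slide without primary and another with nonimmune rabbit IgG at the primary's concentration. Inspect fully mature sperm at unchanged microscope settings, since earlier stages may show no background at all. The case for these replacement reagents is qualitative and rests on few products, so proceed only if both controls lack the dot.

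Then compare the genotypes, and back up any apparent retention with fluorescently tagged Asterless.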